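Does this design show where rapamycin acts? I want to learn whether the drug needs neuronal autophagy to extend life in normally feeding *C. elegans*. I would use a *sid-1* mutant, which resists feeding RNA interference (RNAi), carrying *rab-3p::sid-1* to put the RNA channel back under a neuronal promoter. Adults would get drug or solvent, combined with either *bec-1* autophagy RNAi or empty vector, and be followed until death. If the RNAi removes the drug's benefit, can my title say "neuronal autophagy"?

The detail that catches my eye is *rab-3p::sid-1*. In long-lived *eat-2; sid-1* worms, that transgene makes the intestine respond to RNAi, and intestinal autophagy knockdown is sufficient to shorten *eat-2* life by some 10–20%. Those findings don't settle what your background does. If it leaks too, though, your four curves could show a gut requirement that you would label neuronal.

Start with three strains: yours, its *sid-1* parent without the transgene, and an RNAi-competent strain such as wild type. From hatching, feed each one RNAi against the intestinal gene *elt-2*, with empty vector alongside, and compare growth. Add *bli-3* and *unc-112* plates to test skin and muscle.

If wild type is unaffected, fix the RNAi and start over. If the parent responds, replace the background because it is too leaky. If yours responds to *elt-2* while the parent doesn't, knockdown reaches the gut even in young worms, and you need another strain or another title.

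If only wild type responds, you still have to look for weak or late leakage, since your assay runs for weeks. I would first try measuring silencing of a fluorescent gut reporter at the ages you will study, in your strain and the parent, with age-matched autofluorescence controls. More silencing in yours means leakage. The *eat-2; sid-1* parent silences gut green fluorescent protein by itself, so watch for that in your parent. Matching values support specificity only if there is signal left to lose.

Next, confirm that *bec-1* RNAi leaves the parent's lifespan unchanged, with and without drug. Then repeat the drug experiment in an intestinal RNAi strain, such as *rde-1; nhx-2p::rde-1*. A similar loss of benefit means the gut could account for your result. An intact benefit despite verified knockdown argues against the gut alone.

Until you have ruled out the gut, write that rapamycin needs *bec-1* in neurons, intestine or both.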